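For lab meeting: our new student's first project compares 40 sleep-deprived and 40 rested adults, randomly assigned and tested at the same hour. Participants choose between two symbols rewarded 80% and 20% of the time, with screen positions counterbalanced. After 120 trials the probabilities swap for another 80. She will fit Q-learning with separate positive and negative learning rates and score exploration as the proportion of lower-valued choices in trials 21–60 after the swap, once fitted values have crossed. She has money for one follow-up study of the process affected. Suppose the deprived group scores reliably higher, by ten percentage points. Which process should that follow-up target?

Random assignment, a common testing hour and counterbalanced positions make baseline differences, time of testing and side preference poor explanations, so I would accept the difference as an effect of deprivation. The difficulty is what the score measures.

Once the fitted values have crossed, the lower-valued symbol is ordinarily the one that paid best for the first 120 trials. A participant could choose it to check whether it has improved, out of habit, or because attention lapsed. With only two options, exploration, perseveration and lapses all produce the same response, and sleep loss could plausibly affect any of them.

Waiting for the crossover seems to exclude slow updating, but it only shows that the model's values have reversed. Those values are inferred from the same choices, and her model has no term for repetition. Separate positive and negative learning rates do not fix this, because they can absorb a tendency to repeat and shift the estimated crossover. Persistent choices of the old favourite that remain are then scored as exploration. A reliable ten-point difference does nothing to separate these accounts.

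Her existing trials can help, though. Before the swap, habit favours the better symbol, so perseveration predicts equal or better late performance, followed by runs of old-favourite choices that fade after reversal. Random exploration or lapsing predicts extra poor choices before the swap too, with more switching. Lapses should also be relatively insensitive to the value difference, although this task may separate them only weakly from exploration.

The result therefore does not yet identify a process, and funding an exploration study would risk spending her only follow-up on what is really perseveration or inattention. She should hold the money and refit all 200 trials with choice-history and lapse terms, checking by simulation that the competing accounts can be recovered. The follow-up should target whichever process carries the group difference, or be designed to separate them if these data cannot.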